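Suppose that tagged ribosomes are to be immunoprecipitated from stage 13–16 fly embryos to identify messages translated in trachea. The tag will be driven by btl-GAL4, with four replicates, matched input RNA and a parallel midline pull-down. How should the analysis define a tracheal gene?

Any definition will inherit the assumption that one driver means one tissue. When unexamined populations share a marker, their contents are recovered under the target's name. Thus surface markers that purify glial progenitors from spinal cord collect mostly neurons from embryonic rat dorsal forebrain. Here, the rule "enriched over input, but not in midline" would admit messages from any third tissue making tagged ribosomes.

A direct breathless (btl) reporter labels three such tissues: amnioserosa, lateral ectoderm and endoderm. It makes a poor sorting label, enriching trachealess only about twofold. The GAL4 pull-down is therefore suspect until checked. Before fixing thresholds, stain whole embryos for the tag at each stage and assay a pilot for those tissues' markers. If they rival tracheal markers in enrichment, change the driver, or treat hits as candidates to be located by staining.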